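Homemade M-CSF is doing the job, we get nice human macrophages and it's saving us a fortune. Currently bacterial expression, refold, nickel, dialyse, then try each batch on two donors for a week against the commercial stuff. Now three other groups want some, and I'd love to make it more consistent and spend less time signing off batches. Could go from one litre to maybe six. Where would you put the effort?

I'd put the effort into making one large, well-characterised lot and replacing most of the donor testing with a cell line assay. Signing off once or twice a year will save more time than any process tweak.

Work out demand first. At 50 ng/ml, 1 mg supplies 20 litres of medium, so you may not need six litres of culture. If you do, refolding is the step most likely to misbehave. Freeze washed inclusion bodies in one-litre portions, refold at your proven protein concentration, and pool the runs that pass.

For each lot, I'd check three things:

- Measure potency on M-NFS-60 cells, which respond to human M-CSF. Wash out their maintenance cytokine, seed about 5,000 per well, and run threefold dilutions from 100 ng/ml, reading with resazurin after 48 to 72 hours. An EC50 within twofold of your reference is a sensible starting limit.
- Run reducing and non-reducing gels, since active M-CSF is a disulfide-linked dimer. Nickel also captures monomer and aggregates, so add size exclusion or ion exchange if their proportions vary.
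- Test endotoxin, aiming below 0.1 EU/µg, because it can alter macrophage responses while the cells still look lovely. If it's high, wash the inclusion bodies more thoroughly and add a cold 0.1% Triton X-114 wash on the nickel column, followed by plenty of detergent-free buffer.

Run the cell line alongside your donor assay for two or three batches, using retained samples if you have them, then keep donors for the final pool only. If you can't get the line, testing just that pool on donors still removes most of the work.

Sterile filter and store single-use aliquots at minus 80°C, around 100 µg/ml, adding 0.1% low-endotoxin albumin after quantifying. Set aside plenty from your best lot as the reference, and have the other groups try an aliquot in their own assay before reserving enough for a whole project.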